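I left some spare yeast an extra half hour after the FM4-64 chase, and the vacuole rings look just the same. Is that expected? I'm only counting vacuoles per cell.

Yes, that's expected. FM4-64 travels through the endosomes to the vacuole membrane and accumulates there, so once the chase is long enough to give clean rings, another half hour usually makes little visible difference. The exact timing matters much more when you're following the rate of delivery or trying to catch endosomes. For counting vacuoles, go ahead.

Vacuole number itself does respond to conditions: vacuoles fuse in water or as nutrients run down, and fragment in high salt. If the spare cells sat in the same medium at a similar temperature and modest density, I'd happily use them and just note the longer chase. For strains or treatments you're comparing, keep the timing roughly matched and mount in medium.

A short z-stack helps you catch small vacuoles above or below the middle of the cell. Decide beforehand how to score buds and touching lobes, and use bins such as one, two to three, and four or more if clusters are hard to resolve.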